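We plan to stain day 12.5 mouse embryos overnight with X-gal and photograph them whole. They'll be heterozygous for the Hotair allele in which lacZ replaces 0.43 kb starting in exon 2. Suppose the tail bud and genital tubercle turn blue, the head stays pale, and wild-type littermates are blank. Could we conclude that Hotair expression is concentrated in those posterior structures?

Endogenous galactosidase would be most people's objection, but blank littermates would dispose of it.

What I check with any replacement reporter is how much of the gene has gone, because pale tissue can reflect the loss of DNA needed for expression. The near-complete Hotair replacement, beginning in exon 1, fails to report despite keeping its promoter and causing the knockout phenotype. The suspected cause is loss of regulatory or splicing elements in the first exon or intron.

Your allele leaves both of those regions in place, and it is the design whose staining agrees with the endogenous RNA. Stain as planned, and read that result at face value: at this stage, Hotair expression is concentrated in the tail bud and genital tubercle.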